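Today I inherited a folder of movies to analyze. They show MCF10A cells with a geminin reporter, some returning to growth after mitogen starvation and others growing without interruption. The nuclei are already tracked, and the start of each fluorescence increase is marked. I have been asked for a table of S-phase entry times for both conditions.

Normally I would copy each onset into the entry column, but that would date the first S phase after starvation about an hour early. Onset shows APC/C-Cdh1 turning off, and detectable synthesis lags behind it in released cells while roughly coinciding in cycling ones.

I will add one hour to the released cells' first onsets only and flag the assumption. Since that number is thinly supported, I will request movies of both conditions ending in a brief EdU pulse. The time after onset at which median EdU stays above G1 background will become each condition's offset.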